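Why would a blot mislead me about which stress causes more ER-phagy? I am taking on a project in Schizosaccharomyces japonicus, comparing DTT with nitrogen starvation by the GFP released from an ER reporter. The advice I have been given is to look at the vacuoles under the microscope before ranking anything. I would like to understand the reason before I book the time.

The band needs digestion as well as delivery. In S. pombe, 10 mM DTT can give less cleavage than starvation but more membrane-laden autophagosomes, going by a lone comparison with mismatched strains and timing. The cause is unsettled: DTT may partly inhibit vacuolar proteases, or it may slow fusion. For my species, I will treat cleavage rankings as unverified.

Imaging helps either way. Less cleavage with vacuolar signal intact points to poor proteolysis, while losing both means less delivery. I will mark vacuoles, image and blot the same cultures at 12 and 24 hours, and try ranking by delivery first.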